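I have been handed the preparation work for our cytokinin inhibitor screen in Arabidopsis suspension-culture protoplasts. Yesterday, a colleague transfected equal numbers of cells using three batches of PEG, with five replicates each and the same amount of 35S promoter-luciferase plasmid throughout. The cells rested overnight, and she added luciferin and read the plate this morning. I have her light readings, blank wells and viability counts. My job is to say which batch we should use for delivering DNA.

Does the overnight rest matter here? It would if I were measuring cytokinin induction of ARR5 luciferase, where accumulated enzyme presumably masks the rise. For that, I would start at about six hours and co-express ARR2 to get enough response.

This plate carries a constitutive 35S reporter, however, so there is no induction to mask. Accumulated luciferase is the very signal I want. I will use the morning readings, subtract the blanks, compare means and scatter, and choose the batch that gives strong, consistent light with good viability.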